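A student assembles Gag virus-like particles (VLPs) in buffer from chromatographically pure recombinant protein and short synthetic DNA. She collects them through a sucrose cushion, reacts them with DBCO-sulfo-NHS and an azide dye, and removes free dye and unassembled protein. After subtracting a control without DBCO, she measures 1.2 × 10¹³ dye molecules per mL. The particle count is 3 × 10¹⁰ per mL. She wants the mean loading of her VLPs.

Question 1: When does a bulk average misrepresent VLP labelling?

Answer: It misleads when VLPs bud from cells and co-purify with extracellular vesicles. Even a minority of vesicles can then carry nearly all the dye, so their contribution needs testing.

Question 2: Could that happen in her sample?

Answer: No. Her particles were assembled from pure components, so there is no source of vesicles and no need for a mock-culture control.

Question 3: What should she report?

Answer: Ordinary division applies. She should report (1.2 × 10¹³)/(3 × 10¹⁰), a mean of 400 dyes per VLP.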